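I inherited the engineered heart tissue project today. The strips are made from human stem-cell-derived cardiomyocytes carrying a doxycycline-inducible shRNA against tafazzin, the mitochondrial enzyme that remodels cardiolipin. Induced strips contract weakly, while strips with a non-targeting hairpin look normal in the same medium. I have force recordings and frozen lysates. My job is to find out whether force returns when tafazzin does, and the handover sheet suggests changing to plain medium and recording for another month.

I should put tafazzin back with a hairpin-resistant transgene and leave the doxycycline concentration alone. Plain medium belongs in a comparison arm.

My reason is that doxycycline inhibits mitochondrial translation. Healthy strips may have enough reserve to cope, while strips with abnormal cardiolipin may not. Washout could then strengthen only the knockdown strips even if tafazzin stayed low. I would get a convincing hairpin × washout interaction and still have no idea what caused it.

First I need a cDNA with silent changes across the shRNA site, in an AAV that penetrates these tissues. Then I will titrate it against uninduced strips, looking for roughly normal protein, since an excess could do its own damage. I should stain sections too, because a normal average might conceal an overloaded surface and an untouched core.

Once force has dropped, I will randomize strips to tafazzin or empty vector, balancing starting force and differentiation batch. Both sets stay on the drug, and their difference is my primary result. Beside them go washout strips, medicated non-targeting strips, uninduced strips, and healthy strips given vector to expose toxicity.

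I will record force throughout and harvest parallel strips at baseline, early in recovery and at the end for tafazzin, cardiolipin profiles and cardiomyocyte counts.

If the transgene raises force with doxycycline present, I can credit the protein. If only washout works, especially ahead of any rise in tafazzin, the drug is probably contributing. Before trusting that reading, I must exclude poor transduction, overexpression and cells already lost. A small protein gain might also be enough.

This worry rests on limited mouse evidence, and labs disagree, so it may not apply to my strips. I will check by exposing tafazzin-mutant tissues and their matched controls to our working dose.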